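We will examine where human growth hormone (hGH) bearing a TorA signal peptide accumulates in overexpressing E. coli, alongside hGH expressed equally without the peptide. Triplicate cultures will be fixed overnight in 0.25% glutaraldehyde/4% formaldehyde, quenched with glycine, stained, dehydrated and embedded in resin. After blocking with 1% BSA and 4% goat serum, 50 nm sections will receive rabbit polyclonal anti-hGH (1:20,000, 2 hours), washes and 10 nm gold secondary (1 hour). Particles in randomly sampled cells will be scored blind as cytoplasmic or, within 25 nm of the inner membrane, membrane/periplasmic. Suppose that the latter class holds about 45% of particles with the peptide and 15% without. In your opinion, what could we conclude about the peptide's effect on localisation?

You could conclude that the TorA signal peptide shifts a substantial share of the detectable hGH to the cell envelope, provided that the difference holds across the three cultures. The envelope share rises about threefold, although just over half of the label remains cytoplasmic.

The main thing to weigh is the spatial precision of the label. A primary antibody, secondary antibody and gold particle can put the marker roughly 15 to 30 nm from its epitope, so some cytoplasmic hGH will be scored as membrane/periplasmic. Could that produce your result? In a cell roughly 0.8 µm wide, the outermost 25 nm of cytoplasm occupies about 12% of a transverse section. An evenly distributed cytoplasmic protein should therefore give something close to the 15% seen without the peptide. Both samples have the same antibodies and scoring boundary, so displacement of the gold cannot account for a rise to 45%. That requires a real concentration of antigen at or near the envelope.

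The rest of the design supports this reading. Equal expression removes protein abundance as an explanation, while random sampling and blind scoring guard against choosing convincing cells. Any nonspecific labelling should be similar in both groups and would tend to dilute their difference. Report the percentage for each culture and use the cultures as the replicates, since particles within a cell are not independent observations.

Your combined category suits the resolution of the method. It includes hGH bound to the inner membrane as well as hGH released into the periplasm, so the finding is best described as signal-peptide-dependent targeting to the membrane/periplasmic region. The remaining cytoplasmic pool is unsurprising, because overexpression can readily supply more protein than the native Tat machinery can handle.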